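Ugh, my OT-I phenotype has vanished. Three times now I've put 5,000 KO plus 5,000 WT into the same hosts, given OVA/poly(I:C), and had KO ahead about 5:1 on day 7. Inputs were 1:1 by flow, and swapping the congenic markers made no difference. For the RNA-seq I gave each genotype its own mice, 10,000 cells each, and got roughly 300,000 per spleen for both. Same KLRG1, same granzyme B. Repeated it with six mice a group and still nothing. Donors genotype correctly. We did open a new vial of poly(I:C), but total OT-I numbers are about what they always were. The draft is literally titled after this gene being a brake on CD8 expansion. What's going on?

Your phenotype is probably intact, but competitive. Together, KO cells take more of something limiting, such as IL-2 or access to antigen. Apart, both genotypes reach the same ceiling. Your unchanged totals fit that and argue against the poly(I:C). Splitting 300,000 cells 5:1 also puts KO up only 1.7-fold per input cell and WT down threefold, so much of your ratio may be WT suppression.

Test it by running KO:WT mixes, matched littermate WT:WT mixes and separate transfers side by side, including 1:9, 1:1 and 9:1 ratios at 10,000 total. Competition predicts that expansion per input WT cell falls as the KO share rises. Separate transfers of about 500 cells may reveal an advantage below the ceiling.

Do the RNA-seq on both genotypes sorted from shared hosts, ideally around day 4 as they diverge, pooling mice if needed. Compare each with its counterpart from WT:WT hosts, or changes in deprived WT cells will look like KO effects. Stain CD25 and pSTAT5 then too. For now, retitle around the gene limiting competitive fitness.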